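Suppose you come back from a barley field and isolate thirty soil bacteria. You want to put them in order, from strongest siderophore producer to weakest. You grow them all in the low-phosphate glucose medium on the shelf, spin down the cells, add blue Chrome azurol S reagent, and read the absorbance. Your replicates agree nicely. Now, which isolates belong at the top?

A siderophore titer belongs to a strain and its diet together. Glucose can hide one excellent producer, and succinate can hide another, so your list tells you only who did well on glucose. Grow everything on both, in separate flasks, and try a third substrate if you can. Then order the strains by their best results.

And check that phosphate. Lowering it protects the reagent but can sacrifice up to about two thirds of the product. Try full strength, then dilute both your supernatant and your blank fivefold with water before assaying.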